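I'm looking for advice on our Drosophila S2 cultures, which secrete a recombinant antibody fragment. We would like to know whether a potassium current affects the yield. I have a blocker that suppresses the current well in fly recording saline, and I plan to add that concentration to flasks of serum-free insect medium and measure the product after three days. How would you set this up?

Choose the dose from recordings made with your insect medium. A saline dose can lose much of its effect within minutes even in serum-free formulations, hiding a real influence on yield. Whether yours does needs testing.

Prepare concentrations up to several tens of times your usual one. At culture temperature, incubate one set for 15 minutes and another with cells for three days. Under voltage clamp, determine percentage block: 100 × (1 − current in dosed medium / current in matched undosed medium). Include flasks at a dose that remains strongly effective on day three. Without that, unchanged yield settles nothing.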